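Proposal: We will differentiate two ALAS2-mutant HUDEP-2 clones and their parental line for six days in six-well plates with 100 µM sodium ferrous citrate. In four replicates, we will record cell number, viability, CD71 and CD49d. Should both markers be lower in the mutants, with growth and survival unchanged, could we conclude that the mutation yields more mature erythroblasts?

Review: The argument treats two readouts as separate witnesses, although one perturbation reaches both. Whatever biases one may then bias the other, and replicates will faithfully repeat the error. Mycologists meet this when two inhibitors of one enzyme barely slow a strain that suffers badly on deletion of the gene, possibly because neither drug inhibits fully inside those cells.

Your common influence is heme deficiency with iron loading. In such mutants, CD71 and CD49d can both be reduced while mature forms are scarcer. Iron overload is a proposed explanation, and normal viability offers no protection. You could therefore report an advance where there is an impairment.

Please let May-Grünwald-Giemsa cytospins determine the direction, scoring coded slides by size and nuclear condensation. Add an arm differentiated with 1 mM 5-aminolevulinic acid to bypass ALAS2. More heme, more mature forms and fewer ring sideroblasts would support a heme-dependent maturation defect. For subsequent expression work, avoid sorting on these markers and harvest parental cells earlier, when they look no more mature than the mutants.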